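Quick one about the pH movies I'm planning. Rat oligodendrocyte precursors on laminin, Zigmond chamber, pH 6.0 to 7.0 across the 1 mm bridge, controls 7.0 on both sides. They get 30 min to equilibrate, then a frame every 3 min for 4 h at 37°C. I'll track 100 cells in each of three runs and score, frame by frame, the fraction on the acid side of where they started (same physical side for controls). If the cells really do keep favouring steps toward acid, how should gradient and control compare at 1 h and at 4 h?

I picture each cell as a random walker with a small, steady drift. Drift accumulates in proportion to time, while random spread grows roughly as its square root once cells have turned a few times. The ratio of drift to spread should therefore roughly double between 1 h and 4 h.

If I were fooled despite a clean control, where would it happen? Scoring from the starting position carries memory, so a brief early shift towards acid could keep the fraction above half long after the bias stopped. But later wandering would dilute that shift, pulling the fraction back towards 50%, or leave it level if the cells stalled. It wouldn't produce a continuing climb, and you are supposing that the preference persists. Rescoring from each cell's 2 h position would confirm this from the same movies.

The control also can't reveal a fading gradient or cells drifting out of it. However, the thin gap exchanges little buffer compared with the wells over four hours, and precursors typically move a net distance of roughly tens of micrometres to a hundred on a 1,000 µm bridge. Neither should matter much in a sealed chamber with cells starting away from the edges.

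I'd expect controls to hover near 50% at both times, with the gradient group modestly above them at 1 h and further above at 4 h. As a rough illustration, 60% at 1 h would become about 70% at 4 h, although the actual values depend on the strength of the bias. With 300 cells per condition, counting error alone is about three percentage points, so the early gap may be marginal while the later one should be clearer.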